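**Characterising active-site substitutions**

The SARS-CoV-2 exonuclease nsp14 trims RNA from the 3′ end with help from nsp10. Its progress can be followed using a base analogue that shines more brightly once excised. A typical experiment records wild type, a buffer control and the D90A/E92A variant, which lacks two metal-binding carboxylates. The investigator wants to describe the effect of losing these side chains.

A quick verdict can err in either direction, by calling a briefly flat trace dead or a rising trace contaminated. This variant's status is unresolved. Sparse evidence suggests a lag and slow nsp10-dependent rise with penultimate 2-aminopurine, but other groups find it inactive by FRET or gels, even with generous enzyme. The reason is unknown.

To judge a particular preparation, purify the subunits separately. Assay the partner, each nuclease variant, and their combinations at matched concentrations. A rise unique to the combination favours intrinsic catalysis, though wild-type carryover remains possible. A similar rise from a lone component suggests stray RNase.

Continue long after wild type levels off, because a penultimate reporter emerges only after two excisions. Let substrate without enzyme define zero, and obtain conversion from equimolar intact and free standards as (F − F_RNA)/(F_free − F_RNA). Compare lags and later linear slopes per unit enzyme, since endpoints can understate the defect.

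Cross-check the preparation by FRET or gel, and state whether activity was detected, giving the conditions and detection limit.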